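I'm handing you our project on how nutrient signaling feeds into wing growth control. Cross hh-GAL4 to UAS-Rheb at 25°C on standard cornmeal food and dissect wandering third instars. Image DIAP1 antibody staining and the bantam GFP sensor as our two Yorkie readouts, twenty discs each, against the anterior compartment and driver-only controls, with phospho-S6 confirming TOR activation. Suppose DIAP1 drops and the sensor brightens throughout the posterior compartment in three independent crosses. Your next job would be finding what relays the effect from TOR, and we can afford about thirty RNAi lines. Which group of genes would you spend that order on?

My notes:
The tempting order is the Hippo pathway, since less DIAP1 and a brighter sensor, meaning less bantam, both suggest that Yorkie has been turned down. Before spending thirty lines, I need to know whether Rheb could produce that picture with Yorkie unchanged.

Variation in staining or staging doesn't worry me much. The anterior compartment shares each disc's history, driver-only animals cover native differences between compartments, and three crosses agree. Bigger posterior cells could alter signal per pixel, but simple dilution or extra thickness should push both markers the same way, and these diverge.

The sensor is harder to dismiss. Its brightness depends on transcription from a constitutive promoter, repression by bantam, translation and GFP turnover. TOR promotes ribosome production and translation, so Rheb could brighten it with no loss of bantam at all. Phospho-S6 confirms that this alternative is available, and neither control has elevated TOR to test it.

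DIAP1 would reassure me if the antibody measured transcription, but it detects a short-lived protein whose destruction is accelerated by Reaper and Hid. Sustained, forced growth could stress these cells and lower the protein while its message stays level. That requires two separate effects, yet both are plausible consequences of this one transgene. If they are responsible, my screen would recover translation and cell death genes that restore the images convincingly and tell me nothing about Yorkie.

I won't spend the order on any group yet. I'll repeat the Rheb cross with the matching GFP sensor lacking bantam sites, and measure diap1 transcripts by in situ hybridization in sibling discs. Only if the message falls and the bantam sensor brightens clearly beyond its control will I buy lines against Warts and its upstream regulators. I put real Yorkie repression at roughly even odds, which is too uncertain to stake our only order on when a few weeks could settle it.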